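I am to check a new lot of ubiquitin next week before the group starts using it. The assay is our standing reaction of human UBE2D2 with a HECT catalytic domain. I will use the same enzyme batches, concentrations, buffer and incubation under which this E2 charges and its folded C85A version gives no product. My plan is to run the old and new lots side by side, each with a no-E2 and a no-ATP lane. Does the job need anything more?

The shortened HECT ligase makes me pause. At least one such construct can build polyubiquitin with an E2 variant that cannot carry ubiquitin, and the lane without E2 still looks clean. If I were claiming transfer by an unfamiliar E2, omission lanes would not be enough. I would need to see a thioester and show that the product depends on the catalytic cysteine.

For this pair, both points are already settled. C85A removes the catalytic cysteine, and that protein gives nothing with these very enzyme batches under these conditions. Purifying it again would answer a question that nobody has reopened.

What I need to learn is whether the new ubiquitin behaves like the old. I will match their concentrations, use shared enzyme mixes, stop the reactions together and put everything on one blot. The omission lanes will show whether either lot brings background of its own.

If the complete reactions look comparable and the omission lanes are clean, I will release the lot. I am going ahead with the six lanes as planned.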